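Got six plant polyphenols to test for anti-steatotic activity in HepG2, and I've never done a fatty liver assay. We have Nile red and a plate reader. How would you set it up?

Seed 15,000 cells per well in black 96-well plates. Next day, add 0.5 mM BSA-complexed oleate/palmitate (2:1) for 24 hours, with each polyphenol at 1, 3, 10 and 30 µM in triplicate. Include BSA-only and fat-only controls, plus triacsin C (about 2 µM) as a positive control, all at 0.1% DMSO.

Wash gently, fix in 4% formaldehyde, and stain for 15 minutes with Nile red and Hoechst, each at 1 µg/mL. Rinse, read at about 485/570 and 350/460 nm respectively, and take the blank-subtracted ratio. Aim for twofold induction before running three independent experiments.

Polyphenols can fluoresce or quench, so include unstained treated wells and confirm hits by microscopy or extracted triglyceride. Discount doses causing over 20% cell loss, and avoid MTT, which polyphenols can reduce directly.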